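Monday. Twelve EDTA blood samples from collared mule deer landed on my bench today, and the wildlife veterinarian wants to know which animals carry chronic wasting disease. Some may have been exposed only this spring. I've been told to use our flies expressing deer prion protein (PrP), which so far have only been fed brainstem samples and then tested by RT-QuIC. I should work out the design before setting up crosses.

The choice that matters most is the readout. If I copy our brainstem routine, I could report twelve negatives regardless of the truth. Infected blood makes these flies lose climbing ability and die sooner without detectable head seeding, and another passage won't rescue RT-QuIC. I'll base my calls on the living flies.

Every sample goes into both the PrP line and a non-PrP line with the same driver. So do buffer, uninfected blood and blood from a confirmed case, with both bloods in EDTA and stored like mine. Spiking with brain would only test brain again.

I'll dilute blood 1:100 in buffered saline, put 250 microlitres on food containing third-instar larvae, and move emerging adults onto clean food at 25 °C. Each condition needs three vials of 15 mated females of equal age.

As they age, I'll repeatedly tap them down and count those in fixed top and bottom zones after a fixed interval. The index is (N + top − bottom)/(2N), with N the total flies. Regressing it on age gives one slope per vial. I'll count deaths three times a week for log-rank comparison with uninfected blood.

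A significantly faster decline than with uninfected blood, present in PrP flies and absent in the others, is presumptively positive. Shorter lives support it. No effect in either line is "not detected", remembering that early infections give weaker effects. Failed controls, disagreement between climbing and survival, or harm to both lines means repeating.

There's no validated cutoff and the evidence is slim. I'll therefore fix the minimum slope difference and follow-up time beforehand using several known infected and uncomplicated negative donors, then check them on a separate blinded panel.

For positives, I'll feed day-40 head homogenate to fresh PrP larvae. The defect should transfer from PrP flies only, which argues against leftover inoculum. The veterinarian will still need independent confirmation from the deer.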